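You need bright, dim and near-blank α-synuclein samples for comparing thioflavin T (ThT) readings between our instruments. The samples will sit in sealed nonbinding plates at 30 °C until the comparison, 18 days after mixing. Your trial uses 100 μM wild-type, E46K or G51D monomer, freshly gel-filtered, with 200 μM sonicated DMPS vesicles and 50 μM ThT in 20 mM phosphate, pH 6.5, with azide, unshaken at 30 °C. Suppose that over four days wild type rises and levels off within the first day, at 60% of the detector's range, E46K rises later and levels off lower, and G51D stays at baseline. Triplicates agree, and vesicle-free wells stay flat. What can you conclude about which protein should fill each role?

At four days, the obvious assignment is wild type as bright, E46K as dim and G51D as near-blank. But the comparison happens on day 18, and the samples will spend the extra fortnight under conditions that allow further aggregation.

I see little reason to doubt the trial itself. Fresh gel filtration limits preformed seeds, triplicates agree, and flat vesicle-free wells indicate that the rise depends on lipid. At 60% of range, the wild-type plateau is unlikely to be detector saturation. Azide and sealing should control microbial growth and evaporation.

What does that plateau mean, though? With only two lipids per protein, I expect lipid-driven assembly to stall as available lipid runs out, leaving much of the monomer in solution. The early aggregates may be kinetically trapped, and if they slowly reorganize into fibrils that recruit the remaining monomer, fluorescence could climb again. A few level days do not show that the reaction has finished.

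That matters especially for the mutants. E46K could have a second rise and overtake wild type, since ThT brightness depends on fibril structure as well as amount. G51D binds membranes more weakly, so its flat trace may simply be a long lag, with 100 μM protein still available once nuclei form. Unshaken, nonbinding plates suppress nucleation at other surfaces, but the vesicles remain. None of these changes is established, yet any could spoil a role, and the near-blank needs only modest growth to fail.

I can therefore conclude only that the order is wild type, E46K, G51D at day four. I will keep the existing trial plate sealed at 30 °C, follow it through day 18, and assign the roles from those readings before mixing the comparison plates. My one check is that each chosen signal is steady and on scale around that age. I am confident that four days cannot settle the assignment, and unsure whether the present order will survive.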